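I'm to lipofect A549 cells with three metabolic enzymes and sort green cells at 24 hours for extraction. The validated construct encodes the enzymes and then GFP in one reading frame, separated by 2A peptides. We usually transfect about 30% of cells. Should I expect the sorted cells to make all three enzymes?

The modest efficiency is the obvious worry, but sorting discards the untransfected cells.

More interesting is that one colour stands for several proteins, which hides a mixed population whenever marker and target can come apart. In injured mouse hearts, an activation reporter misses many activated fibroblasts, probably because it lags behind their protein. Likewise, with three premixed plasmids, only about half of expressing cells show all three, so a single marker would admit incomplete cells and lower my yield.

That requires separately expressed units, and I have just one. A ribosome reaches GFP only after translating all three enzymes. I therefore expect green cells to make the whole set, and will sort live singlets on GFP alone, as usual.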